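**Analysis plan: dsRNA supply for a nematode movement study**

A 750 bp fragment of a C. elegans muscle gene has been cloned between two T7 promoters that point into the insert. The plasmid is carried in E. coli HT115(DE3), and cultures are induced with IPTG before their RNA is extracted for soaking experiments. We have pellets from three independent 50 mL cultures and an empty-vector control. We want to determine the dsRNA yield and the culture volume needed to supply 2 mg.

**Choice of construct.** We will keep the existing plasmid. Inward-facing promoters carry a severalfold yield penalty during in vitro transcription, probably through interference between polymerases. For that purpose, we would use outward-facing promoters with separate target copies. Our RNA, however, is made inside E. coli, where the penalty is not seen for targets of this length. From about 400 bp upward, the inward-facing layout tends to give somewhat more, up to about double. The outward layout becomes attractive in cells only for very short targets, near 120 bp.

**Procedure.**

1. We will record each culture's volume and final optical density, and extract all pellets by the same method.
2. We will digest with DNase and RNase T1 under conditions that preserve duplexes, and then purify. Host nucleic acids would otherwise inflate the absorbance.
3. We will calculate dsRNA (µg) as A260 × 46.5 × dilution factor × sample volume (mL).
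4. We will run every sample on a native gel beside a ladder. The band near 750 bp should be absent from the control. If substantial host RNA remains, we will repeat the cleanup and the reading.
5. We will estimate the full-length fraction from unsaturated lane images, excluding shorter products and slower bands that may be multimers.
6. We will multiply each mass by its full-length fraction and divide by 50 mL, reporting the mean and range across the three cultures.
7. We will divide 2,000 µg by the lowest of these yields to obtain a cautious production volume in millilitres.

**Check at scale.** Aeration and induction can change in larger flasks, so we will measure the first production batch in the same way and adjust the volume if necessary. The plan requires no recloning.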